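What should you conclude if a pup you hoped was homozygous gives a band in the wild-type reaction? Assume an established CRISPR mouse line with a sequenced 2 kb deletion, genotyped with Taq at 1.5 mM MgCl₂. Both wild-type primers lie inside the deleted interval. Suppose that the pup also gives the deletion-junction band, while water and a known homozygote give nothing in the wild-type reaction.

Take the band at face value. Misleading wild-type bands arise when a small indel leaves a nearly matching primer site that Taq can still use at standard magnesium. Lower magnesium and hotter annealing are then both worth testing, as success differs between labs. In this line, however, the mutant chromosome has lost both primer sites and everything between them, so it cannot supply the product, and your negative controls are clean. Leave the reaction conditions unchanged and record the pup as heterozygous.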